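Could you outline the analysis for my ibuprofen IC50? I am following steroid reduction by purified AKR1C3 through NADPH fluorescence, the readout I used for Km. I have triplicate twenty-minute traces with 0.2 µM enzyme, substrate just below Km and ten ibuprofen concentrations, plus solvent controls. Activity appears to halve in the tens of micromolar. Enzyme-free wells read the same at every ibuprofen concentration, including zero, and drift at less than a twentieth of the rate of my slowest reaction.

Your fluorescence data are suitable for an ordinary blank-subtracted fit.

This readout becomes unreliable when slow turnover is combined with an inhibitor that dims NADPH, as indomethacin does. Blanks can then lose signal faster than inhibited reactions, and you have to quantify product by chromatography and mass spectrometry. Your enzyme-free wells rule that out. Ibuprofen leaves their signal unchanged, and even your weakest reaction clearly exceeds their drift.

1. Choose an early, linear interval after mixing and temperature have settled. Use the same interval throughout, preferably before about a tenth of the substrate has been consumed.
2. Fit a straight line to each trace and express the loss of fluorescence per minute as a positive number.
3. Subtract the mean loss in the matching enzyme-free wells to obtain each net rate, v. Treat the solvent controls the same way and average them to obtain v₀.
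4. Calculate percent activity = 100 × v/v₀. Fluorescence units cancel in this ratio. If you also want molar rates, one NADPH standard curve in assay buffer will serve for all wells.
5. Fit activity = 100/[1 + ([I]/IC50)^h] by nonlinear regression, where [I] is the ibuprofen concentration and h is the slope factor. Keep the individual replicates in the fit.
6. Inspect the residuals and confirm that your concentrations extend well to either side of the midpoint. Your enzyme concentration is far below the apparent IC50, so binding will not appreciably deplete the drug.
7. Repeat with fresh dilutions on separate days to estimate uncertainty between experiments, keeping matched blanks on each plate.

Report the IC50 with its confidence interval and slope factor, together with the pH, temperature and concentrations of enzyme, substrate and NADPH. You can begin with the traces you already have.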